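When you investigate why a methylotroph lags after switching to methanol, supernatant formaldehyde can falsely suggest buildup inside cells. In Methylobacterium extorquens PA1 switched from formate without lanthanides, ΔttmR and ΔefgA both lag and reach several times the wild-type external level. ΔefgA doubles the internal peak and loses viability, whereas ΔttmR keeps a normal internal pool and stays viable. Supernatant alone would have you diagnose poisoning in both.

Toxicity likely explains ΔefgA's viability loss, which accounts for some of its apparent lag. ΔttmR, which also releases abundant formate, may lag because it loses carbon through an altered envelope, or its release may be a symptom of slow downstream metabolism.

Supernatant alone is right for asking how much formaldehyde reaches the medium or neighboring cells. It also qualitatively tracks these mutants' internal pools with 2 µM lanthanum. ΔttmR shows no clear excess formaldehyde release with lanthanum or once acclimated to methanol, so control lanthanides and culture history.

Both mutants also lag and release excess formaldehyde after switching from succinate, acetate or oxalate, so measure both pools there too. The mismatch isn't established for other mutants or species. For those, first compare both pools with wild type early and midway through the lag, and follow any mismatch with a time course.

One way to measure the internal pool is as follows.

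1. Inoculate at an OD600 of 0.2 to supply enough biomass.
2. Pellet 5 mL per time point at 16,000 × g, removing the supernatant for its own assay.
3. Resuspend in a small, recorded volume of 25 mM Tris-HCl, pH 8.0, with 150 mM NaCl.
4. Bead-beat for five 1-minute rounds, each followed by 2 minutes on ice, then spin out debris.
5. Incubate 50 µL lysate with 50 µL of 34 mM Purpald for 20 minutes. Add 33 mM periodate and read at 550 nm against identically treated standards.
6. Calculate internal concentration as lysate concentration × resuspension volume ÷ total cell volume.

Spike one lysate to verify recovery, and estimate carryover as residual medium volume × external concentration. Track viability by colony counts or by incubating 100 µL culture with 100 µL BacTiter-Glo for 5 minutes and reading luminescence, which agrees with plating in PA1.

A raised internal pool with falling viability supports toxicity, while high external formaldehyde alone establishes neither buildup nor the cause of the lag. Before blaming formaldehyde, measure the internal pool and viability through the lag, alongside wild type.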